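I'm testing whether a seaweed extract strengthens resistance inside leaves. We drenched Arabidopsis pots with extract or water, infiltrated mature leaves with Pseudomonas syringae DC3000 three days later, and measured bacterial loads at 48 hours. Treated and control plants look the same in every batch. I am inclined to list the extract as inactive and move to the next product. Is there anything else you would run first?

I would add an existing coronatine-deficient (cor−) strain. Wild-type DC3000 can override real resistance, probably because coronatine suppresses salicylic acid defenses. Leaf age illustrates this: young and mature Arabidopsis leaves can give identical wild-type counts, yet cor− multiplies more in the young ones. Your extract's effect could plausibly be hidden too.

Infiltrate cor− and its parent separately into age-matched leaves of both groups at OD600 0.0002 in 10 mM MgCl₂, checking that initial loads agree. Two days later, collect eight samples per combination, each with four discs from separate leaves. Use three independent batches.

For each strain, estimate control minus treated mean log₁₀ CFU/cm² with a confidence interval, then test treatment × strain. Judge basal resistance primarily by cor−. A positive difference confined to that strain indicates protection that the wild type defeats.

Even the leaf-age evidence is mixed across labs, so cross-check by comparing PR1 expression in both groups 24 hours after a water or 50 µM benzothiadiazole spray. If the product must control wild-type DC3000 itself, your original counts remain the relevant result.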